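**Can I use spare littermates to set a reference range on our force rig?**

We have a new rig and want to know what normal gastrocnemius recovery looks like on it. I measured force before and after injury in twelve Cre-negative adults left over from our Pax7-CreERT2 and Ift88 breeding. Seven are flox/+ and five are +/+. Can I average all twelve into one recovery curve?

Yes, you can combine them. Ift88 flox/+ mice become a concern when Cre removes one copy from their muscle stem cells. That can lower ciliation and regeneration, dragging down any reference group that includes them. Your animals are Cre-negative, so nothing has been deleted and both genotypes have two functional copies.

Divide each mouse's readings by its preinjury force, then plot the mean and standard deviation of all twelve at each time point. That gives you the normal recovery curve you want for the rig.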